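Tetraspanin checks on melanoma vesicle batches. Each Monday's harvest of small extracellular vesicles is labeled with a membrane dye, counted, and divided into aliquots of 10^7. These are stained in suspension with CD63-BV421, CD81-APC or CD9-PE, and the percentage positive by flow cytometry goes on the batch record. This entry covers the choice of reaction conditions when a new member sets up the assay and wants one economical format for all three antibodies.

Percent positivity can depend on staining volume even when antibody appears saturating. CD63 can read about fourfold lower in 25 than in 100 µL, with CD81 and CD9 unaffected.

1. Compare both volumes at fixed concentration and input for every antibody, because markers behave differently.
2. Test 2.5–20 µg/mL against 2.5 × 10^6 to 10^7 vesicles, because lowering input can help when doubling antibody fails.
3. Adopt the cheapest condition whose isotype-gated percentage resists improvement by all three changes, because a plateau in concentration alone can hide undercounting.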